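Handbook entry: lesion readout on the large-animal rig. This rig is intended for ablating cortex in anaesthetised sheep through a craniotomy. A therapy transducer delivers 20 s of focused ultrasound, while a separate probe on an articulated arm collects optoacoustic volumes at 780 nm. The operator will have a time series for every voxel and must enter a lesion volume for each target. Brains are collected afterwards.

1. Avoid outlining peak enhancement. In excised mouse brain, the core brightens and then dims under continued sonication, and adjacent tissue can outshine it.
2. Compare core, neighbouring and unexposed traces with histology, including a harmless exposure. Labs' findings vary, and support in living sheep is very limited.
3. Express voxels as relative change from their 10 s baseline median. Drop those falling from the outset, but retain later falls, which can mark the core.
4. Average in nested ellipsoidal shells matching the focus, and fit exponential heating curves. Stop at switch-off, because cooling also reduces signal.
5. Flag R² < 0.95, provided the trace first rose above noise, since flat traces fit badly too. With motion, you can try flagging 250 µm shells with slopes below −5% per second during exposure, though this is barely tested. Calibrate either threshold histologically.
6. Calculate V = (4/3)πhr³ at the outermost flagged shell's inner and outer lateral radii, with h the axial-to-lateral focal width ratio. Damage often reaches one shell further.
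7. Enter that range if downturns and lesions agree on this rig. Otherwise, enter the histological volume.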